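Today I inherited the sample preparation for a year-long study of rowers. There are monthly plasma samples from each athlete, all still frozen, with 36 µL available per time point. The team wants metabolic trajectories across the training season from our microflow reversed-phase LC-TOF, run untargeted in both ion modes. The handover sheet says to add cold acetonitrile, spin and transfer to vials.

Above all, I need to get the plasma to 1% formic acid before any acetonitrile touches it. Otherwise, metabolites held by carrier proteins may be lost unevenly in the pellets, blurring the monthly changes. Microflow sensitivity cannot retrieve discarded material, and neither can acidifying the vials afterwards.

With our 10% aqueous stock, I need 36/(10 − 1) = 4 µL. I must not skimp, because the improvement only sets in around 1%. I will vortex for 30 seconds, allow a short fixed interval on ice, then vortex in 160 µL of cold acetonitrile. The tubes will chill for 30 minutes and spin for 15 at 16,000 × g and 4 °C before I draw off the supernatant. Blanks and pools get acid too.

I expect more signal in both modes and less scatter mostly in positive. Still, this rests on limited evidence, so I will begin with five pool extractions each way, checking intensities, CVs and our priority metabolites. Whichever version I choose stays for all twelve months, since a change could masquerade as a training effect.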